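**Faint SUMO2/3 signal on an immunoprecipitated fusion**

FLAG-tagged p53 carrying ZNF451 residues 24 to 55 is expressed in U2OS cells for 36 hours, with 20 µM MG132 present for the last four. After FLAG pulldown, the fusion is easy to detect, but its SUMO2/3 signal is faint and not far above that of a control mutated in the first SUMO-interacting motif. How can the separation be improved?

**Repeat without MG132 first.** Although meant to protect conjugates, it can reduce modification driven by this module. Proteasome inhibition traps SUMO2/3 on other proteins, which probably starves a module that needs one SUMO to transfer and another on the back of the E2.

**Replace the control.** Mutate both SUMO-interacting motifs, because a single mutant can remain active in cells and narrow the gap.

**Measure again.** Lyse cold with 20 mM N-ethylmaleimide, immunoprecipitate, and divide the SUMO2/3 signal by the FLAG signal to obtain R. Genuine conjugates should vanish in a parallel well given 5 µM ML792 for four hours.

**Confirm the cause.** The evidence is thin and results differ between labs, so compare vehicle, MG132, cycloheximide (30 µg/mL, started 30 minutes earlier) and both drugs. Suspect depletion if R and free SUMO2/3 drop together while total fusion stays level. Examine the pellet in case conjugates have become insoluble. Return MG132 to the protocol only if it clearly improves your signal.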